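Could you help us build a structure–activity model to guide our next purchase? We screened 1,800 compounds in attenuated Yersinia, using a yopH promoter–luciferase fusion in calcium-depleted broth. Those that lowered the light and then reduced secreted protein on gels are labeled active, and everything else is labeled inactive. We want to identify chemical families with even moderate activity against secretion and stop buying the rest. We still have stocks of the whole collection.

Measure secretion for all 1,800 compounds before fitting anything, because your inactive labels may be wrong. The promoter dims through feedback that seems to require losing about 70% of secretion or more. A family that removes 30–50% could stay bright, and your model would learn to reject it. Relabeling at a softer luminescence threshold is unlikely to help.

1. Check a YopM–β-lactamase supernatant assay and your reporter against gels, using titrations that include a partial inhibitor. The feedback threshold is poorly established, so your miss rate is unknown.

2. Run the whole collection in replicate, reading nitrocefin hydrolysis by cleared supernatants at 490 nm.

3. Score each compound as 1 − (A_compound − A_null)/(A_vehicle − A_null), where A is absorbance adjusted for cell density and null is a secretion-deficient mutant.

4. Remove toxic compounds and β-lactamase inhibitors, and verify hits on gels of native effectors and translocators.

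5. Train on the continuous secretion scores, keeping luminescence as a separate annotation.

Retain families with reproducible partial inhibition even when none of their members dims the reporter.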